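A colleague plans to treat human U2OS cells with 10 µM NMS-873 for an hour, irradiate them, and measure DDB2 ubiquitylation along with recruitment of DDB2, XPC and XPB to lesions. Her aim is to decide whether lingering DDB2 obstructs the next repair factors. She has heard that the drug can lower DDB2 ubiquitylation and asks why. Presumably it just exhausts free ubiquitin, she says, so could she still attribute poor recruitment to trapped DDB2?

This pretreatment strongly suppresses UV-induced DDB2 ubiquitylation and also impairs that of XPC. Depletion of free ubiquitin before irradiation is a likely reason, but the drug might instead impair CRL4-DDB2, the ligase for both proteins.

Either way, poor recruitment could reflect lost ubiquitylation. Bright DDB2 spots would not rule that out, because the drug increases DDB2 accumulation at lesions even while its overall ubiquitylation falls. Laboratories have had differing results with such inhibitors, so her plan should include measuring the effect in her own cells.

1. She should prepare vehicle and NMS-873 cultures, each with and without 30 J/m² UV-C.
2. After 15 minutes, she should lyse them in 1% SDS, dilute the lysates, digest with 0.25 U/µL Benzonase, and immunoprecipitate DDB2.
3. She should blot for ubiquitin and DDB2, divide the first signal by the second, and normalize to unirradiated vehicle. If induction holds or grows, the drug can remain in this assay. If it declines, she should measure ubiquitylation without pretreatment and avoid ascribing the drug's effects to retention alone.
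4. To pursue the cause, she should measure free ubiquitin and examine a substrate of another ligase. A smaller pool and reduced modification of that substrate would favor depletion. If both are preserved, impairment of CRL4-DDB2 becomes the better candidate.
5. To examine retention without drugs, she can express ubiquitylation-deficient DDB2 in knockout cells beside a wild-type rescue. Removing the first 40 residues prolongs residence at damage by roughly a third while sparing ligase assembly and XPC ubiquitylation.

Her claim about obstruction should rest on that last comparison. If the mutant lingers and XPC and XPB recruitment drops, she has support for it. If recruitment is normal, she should conclude that this much extra residence is not enough to block them.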